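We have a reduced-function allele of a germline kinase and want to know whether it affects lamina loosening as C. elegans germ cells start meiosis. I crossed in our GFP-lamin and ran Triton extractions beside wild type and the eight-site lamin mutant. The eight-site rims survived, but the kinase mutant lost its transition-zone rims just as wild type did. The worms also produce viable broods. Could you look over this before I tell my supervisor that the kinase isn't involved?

You need one more measurement before saying that. A weakened kinase may leave enough phosphate on lamin for Triton to release it, yet too little for its normal relocation to the nuclear interior. Viable broods won't settle the matter, because even eight-site mutants are viable.

Dissect all three strains again, omitting detergent, and treat these gonads as a primary experiment. Take one confocal plane through the equator of each mitotic and crescent-shaped transition-zone nucleus, with the faint interior clearly above background. Subtract background from the mean rim and mean interior intensities, then divide rim by interior. Next, divide each gonad's average transition-zone ratio by its average mitotic ratio. Start with about four gonads per strain and use their spread to choose the final number.

Expect a value below 1 in wild type, and test the mutant directly against it with gonads as replicates. A shift toward 1 means the kinase contributes despite your extraction result, although it doesn't prove that lamin is its substrate. Without a shift, report no detectable effect of this allele. Experience with this ratio is limited, so use your eight-site strain to see what a strong defect looks like.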